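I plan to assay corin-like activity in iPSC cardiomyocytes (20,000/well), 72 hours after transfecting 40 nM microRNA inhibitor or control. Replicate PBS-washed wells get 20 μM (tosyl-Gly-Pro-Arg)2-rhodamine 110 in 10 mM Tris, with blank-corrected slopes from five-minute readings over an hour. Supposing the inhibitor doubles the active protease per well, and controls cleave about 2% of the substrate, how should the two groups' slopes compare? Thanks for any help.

The inhibitor wells should give a blank-corrected slope about twice that of the controls.

At a fixed substrate concentration, initial velocity is proportional to the amount of active enzyme, whether or not 20 μM is saturating. The question is whether a slope fitted over a whole hour still represents that initial velocity, since the faster wells would use up substrate sooner and could compress the difference.

Here the consumption is far too small for that. Controls cleave about 2%, or 0.4 μM, and the inhibitor wells would cleave about 4%, or 0.8 μM, leaving 19.6 and 19.2 μM respectively. Even in the most sensitive case, with substrate well below the Km, the rates would fall by only about 2% and 4% by the final reading. The slope ratio would then be roughly 1.98, which you could not distinguish from 2 given ordinary variation between wells. At such low conversion, appreciable product inhibition is also unlikely, and the signal should come mainly from the first cleavage to the monoamide in both groups.

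Some enzyme might lose activity during the hour, but both groups contain the same protease in the same buffer. Losing the same fraction over time would bend both traces proportionally and preserve their ratio, and your five-minute readings would reveal any such curvature.

Fit the same time window for both groups, and expect about twofold higher corin-like activity per well with the inhibitor.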